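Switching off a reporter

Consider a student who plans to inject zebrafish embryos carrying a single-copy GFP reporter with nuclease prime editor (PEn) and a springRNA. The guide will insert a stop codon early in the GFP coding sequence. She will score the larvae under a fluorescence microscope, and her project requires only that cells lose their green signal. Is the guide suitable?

Her endpoint is loss of fluorescence, which many different alleles can produce. SpringRNAs often add scaffold bases or leave indels. When the sequence must be exact, a pegRNA with a roughly 13-nt homology arm is preferable, giving several times more exact insertions. Here, however, faulty products that shift the frame or retain the in-frame stop disable GFP as well as the intended edit does. Counting only exact reads would understate her success. She should inject the springRNA as planned and score fluorescence against uninjected siblings.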